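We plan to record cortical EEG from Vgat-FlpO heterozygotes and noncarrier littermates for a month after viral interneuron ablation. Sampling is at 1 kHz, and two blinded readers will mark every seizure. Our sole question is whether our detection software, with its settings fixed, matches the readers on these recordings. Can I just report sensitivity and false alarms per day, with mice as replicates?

An engineered line can produce some of the very signal that a treatment is meant to induce, and the treatment then gets undeserved credit. Your design resembles such a case, since Vgat-FlpO heterozygotes can seize after injection and implantation without ablation. Anyone claiming that cell loss caused the epilepsy would need unablated carriers and a baseline recording.

That error requires a claim about where the seizures come from, however, and you are making none. An event marked by your readers is one that the software should find, whatever provoked it. So go ahead with no added groups. Calculate sensitivity in each mouse that seizes and false alarms per day in every mouse, and base your confidence intervals on animals.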